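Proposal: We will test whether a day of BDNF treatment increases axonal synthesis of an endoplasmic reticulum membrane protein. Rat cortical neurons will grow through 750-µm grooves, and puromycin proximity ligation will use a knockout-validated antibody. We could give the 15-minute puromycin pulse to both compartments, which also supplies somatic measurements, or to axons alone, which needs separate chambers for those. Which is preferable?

Review: Antibody specificity is the obvious worry, but the knockout validation addresses it. My concern is that the first option identifies a product's maker by where the product is found. A tag that survives a journey makes every destination look like a source. Natural killer cells, for instance, acquire a T cell marker through contact and are then mistaken for T cells.

Your potential donors are the cell bodies, which make so much protein that slight export could matter. If BDNF raised their output, you might announce an axonal response that never occurred.

Choose the second option. A somatic pulse alone can produce axonal puncta across these grooves in 15 minutes, possibly through fast transport, so neither distance nor brevity protects you. Apply puromycin to axons at the lower fluid volume, fix at once, and verify that cell bodies stay unlabelled. With and without BDNF, include inhibitor-pretreated axons for background and soma-only pulses, imaged on both sides, to measure crossover.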